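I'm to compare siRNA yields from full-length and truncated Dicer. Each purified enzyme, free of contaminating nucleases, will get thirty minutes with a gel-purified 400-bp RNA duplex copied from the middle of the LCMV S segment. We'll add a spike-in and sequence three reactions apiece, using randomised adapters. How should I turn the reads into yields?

Stray degradation would be most people's first concern, but these preparations contain no other nuclease.

Counting by length is simplest, provided nothing else shares that length. On tubulin blots from cells, a neighbouring modified protein can be counted as tubulin, a problem that purified components should remove. The counterpart in LCMV-infected material is a set of largely Dicer-independent 5′-end RNAs with an extra G, which stray from 20 nt into the siRNA range.

Those arise during infection, however. My tubes will hold one enzyme and one long internal duplex, so the siRNA-sized pieces will be Dicer's work.

I'll map to the duplex, count every 21–23-nt read on both strands, divide by the spike-in, and compare the enzymes directly.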